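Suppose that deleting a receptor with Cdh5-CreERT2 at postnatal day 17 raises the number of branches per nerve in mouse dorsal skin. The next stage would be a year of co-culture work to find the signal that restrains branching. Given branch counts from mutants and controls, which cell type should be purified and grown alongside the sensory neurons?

Choosing endothelial cells straight away could commit the year to the wrong partner. To see why, trace how the counts arise.

Tamoxifen permits deletion in cells that make CreERT2, and here Cdh5 expression determines which cells those are. Endothelium expresses Cdh5. So, more weakly, does the perineurium around nerve bundles, and it recombines too. We can therefore write:

Change in branching = endothelial effect + effect of other recombined cells + their interaction.

One measured difference cannot fix three terms. The counts implicate Cdh5-expressing cells, and adding mice will not narrow that down.

A cell type drops out of the equation if it never expresses the receptor or demonstrably keeps the gene. Sort reporter-positive cells and test expression and loss in the Pecam1-negative population carrying Krt19, Slc2a1, Itgb4 and Perp, along with any labeled Schwann or mural cells.

If all of these drop out, build the co-culture with endothelium. If any remain, repeat the deletion with an endothelial driver verified to spare them, probe the sheath with Krt19-CreERT, and culture the cell type whose separate deletion changes branching.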